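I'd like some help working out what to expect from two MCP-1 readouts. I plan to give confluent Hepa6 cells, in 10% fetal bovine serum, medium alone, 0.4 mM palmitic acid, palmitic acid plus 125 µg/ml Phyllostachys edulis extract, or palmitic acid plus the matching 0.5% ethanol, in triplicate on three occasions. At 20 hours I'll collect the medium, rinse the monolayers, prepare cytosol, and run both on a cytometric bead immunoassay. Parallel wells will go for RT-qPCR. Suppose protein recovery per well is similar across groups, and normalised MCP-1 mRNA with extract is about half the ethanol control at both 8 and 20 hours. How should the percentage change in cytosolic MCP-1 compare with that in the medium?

MCP-1 is made on the rough endoplasmic reticulum, passes through the Golgi and is secreted with little storage. What you measure in a cytosol preparation is mainly protein in transit, released from those compartments during lysis. This small pool turns over in roughly an hour or so and reflects the synthesis rate near harvest. The medium accumulates secreted protein over the whole 20 hours. Provided that translation and export are otherwise unchanged, both scale with the mRNA, one with its recent level and the other with its average over time.

The two percentages would diverge if the extract acted only late, or if its effect wore off. Your transcript is halved at both 8 and 20 hours, so synthesis should be running at about half the control rate for most of the incubation.

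Could the extract at 125 µg/ml be lowering MCP-1 by killing cells? A drop of this size would require substantial cell loss, which should show as less protein recovered from the rinsed monolayers. Your recovery is similar across groups. The mRNA is also normalised, so merely having fewer cells would not halve it, and the reduction is already present at 8 hours and no deeper at 20. Cell death is not a plausible explanation for this pattern.

You should therefore expect similar percentage decreases, roughly 50% in both cytosol and medium, relative to palmitic acid plus ethanol. The decrease in the medium may be slightly smaller, because it includes anything secreted before the extract took effect, although three experiments may not resolve that difference. The absolute amount per well should be much greater in the medium. Express each readout as a percentage of its own vehicle control within each experiment, and compare those values across the three occasions.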